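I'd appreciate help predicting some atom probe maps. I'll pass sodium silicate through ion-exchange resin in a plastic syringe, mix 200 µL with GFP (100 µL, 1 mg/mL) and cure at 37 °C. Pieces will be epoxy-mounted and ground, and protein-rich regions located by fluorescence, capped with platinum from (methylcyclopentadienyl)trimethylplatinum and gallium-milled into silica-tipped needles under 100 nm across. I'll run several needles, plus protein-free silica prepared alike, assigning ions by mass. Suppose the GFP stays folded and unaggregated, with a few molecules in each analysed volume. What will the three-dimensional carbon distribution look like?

Folded GFP packs roughly 1,200 carbon atoms into a barrel about 3 by 4 nm, or around 40 per cubic nanometre, whereas silica contains essentially none.

Epoxy, resin, syringe residues and the platinum precursor could all add carbon. To mimic GFP, however, they would have to form buried pockets of about a thousand carbons. Even a generous 0.1 atomic percent of dispersed contamination contributes only about two atoms per protein volume. Epoxy and cap material are largely removed in making a silica-tipped needle. Remnants should follow surfaces or cracks, carry platinum if cap-derived, and appear in the blanks too.

Undercounting is also expected, because the detector misses ions and CO and CO2 overlap Si and SiO at masses 28 and 44. Yet even 10% recovery leaves over a hundred carbons per molecule, far above background.

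The maps should therefore show a few separate, compact carbon-rich clusters per needle, each a few nanometres across and containing roughly a hundred to several hundred assigned carbons, against a sparse background. Unequal evaporation of protein and silica will blur or distort their outlines, and some will be clipped by the volume's edge. The blanks should lack these interior clusters, although both may show surface carbon.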